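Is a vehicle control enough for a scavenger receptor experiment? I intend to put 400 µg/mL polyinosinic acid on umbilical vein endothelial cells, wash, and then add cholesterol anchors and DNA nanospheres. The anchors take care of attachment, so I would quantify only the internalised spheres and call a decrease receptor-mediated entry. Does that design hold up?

You need more, because this pretreatment can reduce surface signal even with cholesterol anchors, and why is unknown. A decrease inside could therefore occur without blocked entry. Stain external spheres before permeabilising, count nuclei, and compare each stain with its vehicle control per cell and per area. Repeat more gently if cells shrink or disappear. On healthy cells, level or higher surface signal permits your usual reading. If it is lower, try matching it first by titrating spheres on vehicle cells, and implicate the pathway only if treated cells still internalise less.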